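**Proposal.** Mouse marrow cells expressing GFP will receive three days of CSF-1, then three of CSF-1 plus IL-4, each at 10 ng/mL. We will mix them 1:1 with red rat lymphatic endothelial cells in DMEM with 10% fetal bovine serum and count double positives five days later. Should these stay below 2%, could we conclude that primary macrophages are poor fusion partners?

**Review.** A broad negative would here rest on a single favourable medium. Effects that emerge only in harder circumstances are easily dismissed that way. A dodecane solvent layer looks harmless to cyanobacteria grown on nitrate, yet for unknown reasons can inhibit dilute cultures on urea.

Your serum-rich medium could give a similarly empty result, although I imply no common mechanism. You would underestimate the marrow cells and might abandon them needlessly.

Fusion in these co-cultures is scarce in serum and rises on its removal, possibly as a stress response. Keep your differentiation schedule, but use 10% serum only for overnight attachment. Wash three times with calcium- and magnesium-free DPBS and change to low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA. Retain the present condition as a negative control, and confirm hybrids by microscopy, since macrophages can engulf starved neighbours. Please base your conclusion on five serum-free days, after which about a tenth of red cells should be double positive.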